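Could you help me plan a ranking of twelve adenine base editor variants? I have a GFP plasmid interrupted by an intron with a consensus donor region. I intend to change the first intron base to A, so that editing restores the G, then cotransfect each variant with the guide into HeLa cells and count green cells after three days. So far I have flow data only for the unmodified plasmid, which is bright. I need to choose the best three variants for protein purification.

Redesign the sensor before you rank anything, because the plasmid you describe will probably be green without an editor. When the surrounding bases match consensus, one substitution at either of the first two intron positions leaves a large positive population, possibly close to the parent's. U1 probably still pairs with the flanks, and many plasmid copies make up for imperfect splicing. Your variants would have little room to differ above that background.

1. Confirm that the final exon base and intron bases three to six match consensus in your actual plasmid.

2. Give the starting construct two hits. Keep your A at position one, and add either a change at position two or an altered flank. Editing that A then leaves a single hit, which should fluoresce. You do not need to recover the canonical donor. Make sure that each design puts the A in the editing window.

3. Clone several such designs together with their expected edited products. Transfect each into HeLa without editor, with a transfection marker and a parent well. Choose a pair whose starting form sits at background and whose product is strongly positive.

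4. Run the chosen sensor with guide and nickase or nuclease alone. It should stay dark.

5. Score each variant as percent positive with editor divided by percent positive for the cloned product, using the same gates. Compare intensities as well, because your best variants may tie once the percentage saturates.

6. Sequence the edited plasmids, then clone and test any bystander products. A very active variant could rank poorly because it also edits the adjacent exon and ruins GFP.

Pick your three from the normalized scores, intensities and sequencing together. The two-hit rule has a narrow basis, just one intron in two cell lines, so let step 3 decide which construct you use.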